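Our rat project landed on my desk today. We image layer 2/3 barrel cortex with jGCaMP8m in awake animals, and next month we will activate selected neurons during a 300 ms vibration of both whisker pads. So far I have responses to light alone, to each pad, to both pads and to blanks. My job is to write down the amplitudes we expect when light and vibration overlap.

A quick forecast that docked every neuron for inhibition would underestimate the well-driven cells by the entire deduction. Plain addition would instead overestimate the rest. In mouse barrel cortex, the net loss falls on untuned and oppositely tuned cells. Support for that is limited, and we have changed species, indicator and timing, so I'll use it as a starting prediction.

First, I'll classify cells on trials reserved for that purpose. The area under the ROC curve (AUC) between sides gives preference. The AUC between stimulus and blank, rescaled as 2 × AUC − 1, gives responsiveness. I expect little suppression at high scores and substantial suppression around or below zero.

Second, I'll measure each class's mean response to light, P, and to bilateral vibration, S.

Third comes the choice that matters most. Well-driven, contralateral-preferring cells get the full P + S. Everyone else gets P + S − D, with 0.1 ΔF/F as a placeholder for D. If P were 0.38, a driven group with S = 0.30 would reach 0.68, while a silent group would sink to 0.28.

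Fourth, I'll replace the placeholder using a pilot that interleaves light, vibration, combined and blank trials. With C as the combined response, I'll calculate D = P + S − C by class and session. For planning, I'll assume a standard deviation of 0.07–0.11 across groups and also calculate power for D = 0.05. We should use our final laser setting, since D may depend on P.

Fifth, I'll allow time to find scarce cells that respond well to both inputs, and split even handpicked ensembles by class.

Finally, I'll check that D approaches zero as responsiveness rises, and that C − P falls in sessions where responsive, untargeted neighbours have stronger sensory responses. Those neighbours aren't an untouched control, since photostimulation can suppress them too. Even if the fluorescence adds, I won't claim that spikes do.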